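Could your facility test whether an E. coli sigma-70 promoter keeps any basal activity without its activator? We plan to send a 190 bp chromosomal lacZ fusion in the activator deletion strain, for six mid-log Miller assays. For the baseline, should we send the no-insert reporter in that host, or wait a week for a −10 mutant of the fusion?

You are seeking a small difference from a control that generates signal itself, and such a control can use up all the room for detection. In mouse optogenetics, light alone can abolish controls' preference for a new maze arm, leaving no memory deficit to find.

A no-insert reporter can sit a few Miller units above a fragment's true background, possibly because inserts curb read-through. Basal activity could fit inside that gap, and you would wrongly declare the activator essential.

Please wait for the mutant. Change the −11 adenine to thymine, retain the junctions, and send all three strains in the deletion host. We will run them together and report intact minus mutant. Otherwise, even six identical readings at the no-insert level would leave basal activity unresolved.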